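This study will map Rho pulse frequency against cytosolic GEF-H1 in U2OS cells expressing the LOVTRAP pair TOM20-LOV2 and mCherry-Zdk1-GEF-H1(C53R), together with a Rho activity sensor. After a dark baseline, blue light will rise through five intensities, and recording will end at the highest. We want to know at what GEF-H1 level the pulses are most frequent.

For each cell and intensity, we will measure cytosolic mCherry by epifluorescence, away from the nucleus and dense mitochondria, and pair it with pulse frequency.

Released GEF-H1 does not reliably return to mitochondria in darkness, which matters whenever a conclusion depends on withdrawing it. Here the light only rises, so every measurement depends on release alone, and TOM20-LOV2 handles graded release well. We will therefore keep this anchor, include all cells that pass ordinary imaging checks, and read the peak from the curves of frequency against measured cargo.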